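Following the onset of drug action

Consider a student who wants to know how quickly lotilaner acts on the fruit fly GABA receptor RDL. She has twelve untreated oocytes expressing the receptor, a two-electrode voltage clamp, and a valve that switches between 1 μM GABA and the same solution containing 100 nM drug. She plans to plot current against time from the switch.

Currents recorded this way can change in opposite directions on successive pulses. Expect lotilaner to lift the first peak about a third above control and hold later peaks about a third below it. A simple decay from 100%, however slow, cannot describe that sequence.

The student should first verify from a GABA concentration-response curve that her dose is around EC10 or less, which limits desensitization and leaves room for an increase. Each oocyte then receives five 30-second GABA pulses, one per minute, followed by four containing drug, with no pretreatment. She divides each peak and each end-of-pulse current by its counterpart in the fifth control pulse and multiplies by 100. Above all, she plots each pulse individually, since pooling lets enhancement cancel block.

Separate cells provide the controls. Fipronil should reduce even the first response, whereas the pure inactive enantiomer should change it by no more than about 10%. Support for the overshoot is limited to this drug, receptor and concentration pair, so other conditions need their own test.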